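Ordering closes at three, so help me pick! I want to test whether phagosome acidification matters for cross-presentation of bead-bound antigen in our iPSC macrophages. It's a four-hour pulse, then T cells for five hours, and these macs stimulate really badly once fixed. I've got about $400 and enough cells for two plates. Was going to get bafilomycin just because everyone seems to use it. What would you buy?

Buy the bafilomycin A1. Its effect tends to persist after washing, so you can treat the macs and add T cells without fixation or drug in the coculture. Ammonium chloride reverses too quickly, and concanamycin A offers little advantage.

Try 10, 30 and 100 nM against matched DMSO, starting 30 minutes before the pulse, then wash three times. Include limiting peptide at each dose to catch toxicity or carryover onto T cells, and check bead uptake. Also borrow or buy an antibody to your restricting HLA allele and stain after the pulse. Chloroquine can lower surface MHC I despite normal peptide responses, and bafilomycin might too. If it falls, you can't pin weaker presentation on processing alone.

Spend what's left on amine-reactive pHrodo for your beads, if it fits the budget. Read it after the pulse and five hours after washout, because unchanged presentation means little if the phagosomes have reacidified. Use plate one to find the lowest dose that holds, and plate two to repeat it.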